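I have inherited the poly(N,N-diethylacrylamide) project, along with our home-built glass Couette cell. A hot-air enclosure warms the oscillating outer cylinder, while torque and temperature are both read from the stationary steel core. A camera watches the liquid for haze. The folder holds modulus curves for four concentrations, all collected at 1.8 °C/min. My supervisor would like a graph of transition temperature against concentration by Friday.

The thermometer is in the core, and heat has to cross the sample to reach it. It could therefore be colder than the liquid throughout a ramp, putting every transition too low. The error should be near rate × (sample lag − sensor lag), so a core one minute behind would cost me almost 2 °C.

That is only a plausible mechanism, and other labs do not all see such a shift. I need to test this cell. I will load new solution for runs at 0.2, 0.4, 0.9 and 1.8 °C/min, see which way the G′ upturn moves, and find the slow range where it stays put. A thin thermocouple in the gap will show any offset directly. Then I will remeasure all four concentrations within that range, spot-checking the extremes more slowly.

The graph also needs the right label. Chains may associate before any network or haze appears, so I will plot the upturns as pre-gel onsets. Clouding gets its own symbols, as does gelation, which I will locate from frequency-independent tan δ at fixed temperatures.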